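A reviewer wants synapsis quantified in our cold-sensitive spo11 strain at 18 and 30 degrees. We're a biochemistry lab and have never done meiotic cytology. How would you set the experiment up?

I'd immunostain chromosome spreads for Zip1, assuming this is budding yeast, with Red1 to identify prophase nuclei. Compare your mutant, wild type and a spo11 null at both temperatures, using three independent cultures each.

Grow each at 30 degrees, then split on transfer to sporulation medium. Cold slows meiosis, so pilot the timing and harvest when Red1-positive nuclei and synapsis peak. In SK1, try 4, 6 and 8 hours at 30 degrees, and 8, 12 and 24 hours at 18. Slower backgrounds may need around 30 hours at 18. Keep NDT80 wild type, because a long, cold ndt80Δ arrest can let weak spo11 alleles catch up on synapsis and hide your defect.

Score at least 100 Red1-positive nuclei per sample blind as having dotty, partial or full Zip1, recording bright aggregates (polycomplexes) separately.

Spreading is the tricky part, so practise on wild type first, or ask a meiosis lab to teach you and share antibody.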